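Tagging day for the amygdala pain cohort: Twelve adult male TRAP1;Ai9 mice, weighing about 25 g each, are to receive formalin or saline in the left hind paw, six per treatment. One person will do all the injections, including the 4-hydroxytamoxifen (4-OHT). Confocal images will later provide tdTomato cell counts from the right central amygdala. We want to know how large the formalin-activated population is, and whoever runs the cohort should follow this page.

1. Reserve the room for morning and afternoon, because 4-OHT must follow the paw injection by about five hours. At the tempting two-hour mark, near peak Fos, saline also drives up central amygdala labeling. At five, saline is near baseline and formalin remains far above it.
2. Practice the injection posture with each mouse on the five preceding days, so that the hold is familiar.
3. Starting at 9:00, inject paws without anesthesia at five-minute intervals. Alternate formalin and saline to balance time of day.
4. Return the mice to their cages and leave them undisturbed, since unrelated activity can also be tagged.
5. Make fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. A 50 mg/kg dose is then 0.25 mL for a 25 g mouse.
6. Starting at 14:00, dose intraperitoneally in the morning's order and spacing. Do not finish the controls early, because their labeling depends on the wait.
7. After the reporter has accumulated, count blind and compare the six formalin values with the six saline values, since each mouse is one replicate.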